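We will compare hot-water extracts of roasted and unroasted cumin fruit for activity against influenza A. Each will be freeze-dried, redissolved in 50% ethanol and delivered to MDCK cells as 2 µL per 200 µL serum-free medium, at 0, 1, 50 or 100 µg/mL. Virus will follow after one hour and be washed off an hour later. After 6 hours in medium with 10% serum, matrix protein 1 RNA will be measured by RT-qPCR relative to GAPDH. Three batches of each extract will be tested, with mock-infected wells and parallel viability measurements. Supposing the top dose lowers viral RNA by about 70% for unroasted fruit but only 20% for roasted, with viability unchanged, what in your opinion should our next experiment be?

Hot water extracts mainly polar constituents of cumin, including phenolics, glycosides and polysaccharides, and roasting can degrade these or change their solubility. Because the extract is present only before and during inoculation, and RNA is measured within roughly one replication cycle, the assay is most sensitive to effects on virions, attachment, entry or cell susceptibility.

The final ethanol concentration is about 0.5%, which MDCK cells tolerate for two hours, and both extracts share it, so it cannot explain their difference. With viability unchanged, a 70% versus 20% reduction that holds across batches indicates that roasting lowers the extract's antiviral activity.

I would next run a time-of-addition experiment with both extracts at 100 µg/mL. Compare cell pretreatment followed by washing, virus pretreatment followed by dilution, treatment during inoculation only, and treatment after inoculation only. Keep your present schedule as the reference, match the vehicle throughout, and measure infectious yield alongside M1 RNA. This will locate the affected step and give you the best assay for subsequently fractionating the unroasted extract to find what roasting removes.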